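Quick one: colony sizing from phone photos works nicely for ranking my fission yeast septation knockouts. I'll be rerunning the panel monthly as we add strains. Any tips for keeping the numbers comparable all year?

The most useful habit is to put wild type on every plate and report each mutant's median colony area relative to it, which cancels much of the monthly variation.

1. Include the same two reference mutants, one mild and one severe, in every run so that you can spot drift.
2. Revive strains from the freezer each time, since sick septation mutants pick up suppressors.
3. Keep plates consistent, for example 25 ml of YES, dried for the same time. Set aside one lot of yeast extract and agar for the year.
4. Fix the temperature and timing, say 30°C for 72 hours, and shuffle plate positions.
5. Aim for similar densities, around 50 to 100 colonies per plate on three plates per strain. Exclude touching and edge colonies, since neighbors affect size.
6. Use a stand with the same phone, height, diffuse light and dark background. Remove lids, lock focus and exposure, and include a ruler at agar height so that you can work in mm².
7. Keep the analysis settings fixed and save the original photos, so you can reprocess everything together.

Check each new strain under the microscope too. Mutants that fail to separate start colonies from clumps, which can make them look fitter than they are.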